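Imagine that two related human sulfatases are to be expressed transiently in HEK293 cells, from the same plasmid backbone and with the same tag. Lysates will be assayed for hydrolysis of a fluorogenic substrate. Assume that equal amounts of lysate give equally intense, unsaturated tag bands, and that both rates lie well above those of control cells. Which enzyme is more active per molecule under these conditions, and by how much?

The equal bands settle the design. A shared vector can limit one relative far more than another, so an expression gap needs a second vector before being blamed on the proteins. Here levels match and both activities are measurable.

Each rate is v = b + aE, where b is control-cell background, E is enzyme amount and a is activity per molecule. Therefore a₁/a₂ = [(v₁ − b)/(v₂ − b)] × (E₂/E₁), and the last factor equals one.

Keep the present vector, include a normally expressed, catalytically dead mutant as a control, and report (v₁ − b)/(v₂ − b).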